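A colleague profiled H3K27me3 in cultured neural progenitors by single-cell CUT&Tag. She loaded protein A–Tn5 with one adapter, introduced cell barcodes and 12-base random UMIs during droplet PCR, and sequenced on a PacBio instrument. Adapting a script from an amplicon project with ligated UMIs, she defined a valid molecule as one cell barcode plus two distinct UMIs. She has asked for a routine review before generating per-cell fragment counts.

The transposase carried only one adapter, which makes the two adapters on every strand complementary. They can pair in a transient hairpin, and the untagged 3′ end probably extends across the strand's own barcode and UMI. Most dual-barcode reads should therefore show one UMI twice. Independently ligated UMIs do not behave this way, so her inherited rule would reject the main normal product, perhaps half of all usable reads, along with every single-barcode read. Neither antibody targeting nor the sequencer changes this adapter geometry.

She should first extract the end tags, reverse-complement one and use the cell barcodes to correct each other. Pairs that cannot be reconciled belong in a file of possible chimeras.

Next, she should tabulate edit distances between paired UMIs. Copies will gather at zero with a short tail, while ends tagged by a second primer will form a low hump around 7–8. Shuffling UMIs among each cell's reads should reproduce that hump, and her cutoff should lie in the valley where few shuffled pairs pass. Accurate reads still need some tolerance, since exact agreement is about (1−e)^24 at per-base error e, or 89% at 0.5%. If she finds few matches, she should inspect orientation and extraction first.

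All three classes should then go forward: matched, unmatched and single-barcode. In matched reads alone, she can resolve UMI disagreements using the better-supported base. These reads should have diverse UMIs and a single alignment. An insert followed by its own reverse complement is a different product and should be removed.

Finally, she should count fragments by cell barcode and insertion coordinates. Repeated priming may give one fragment several UMIs, so she should tally them among duplicates before trusting them as identifiers.

About 80% matching is a reasonable starting expectation. It comes from one droplet platform, however, and the mechanism is inferred from read structure, so her own histogram should settle the figure.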